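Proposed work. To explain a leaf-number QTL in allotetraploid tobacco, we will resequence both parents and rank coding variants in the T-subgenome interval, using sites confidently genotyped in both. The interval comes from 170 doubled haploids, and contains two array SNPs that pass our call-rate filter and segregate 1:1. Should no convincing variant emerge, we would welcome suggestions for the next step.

Colleague's review. Both stages retain only positions that yield an answer in both parents. That hides sequence missing from one, and in a duplicated genome the surviving counterpart may generate enough calls to disguise the gap.

Here the S subgenome could be supplying calls attributed to T. An empty shortlist would send you towards regulatory variants, although whole genes might be absent. I offer this as a possibility for tobacco. In oilseed rape, even a marker with distinct parental calls and Mendelian segregation can fall inside one parent's lost segment, probably because it detects the homoeologue.

Make copy presence the next question, or better, the first. Reinstate the discarded array markers in physical order, and seek adjacent failures common to one parent and the same half of the population. Then Sanger sequence an amplicon shared by S and T from both parents, spanning bases that separate the copies. Paired peaks indicate both copies. S-only peaks suggest loss of T, which you should confirm from read depth before ranking candidates again.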